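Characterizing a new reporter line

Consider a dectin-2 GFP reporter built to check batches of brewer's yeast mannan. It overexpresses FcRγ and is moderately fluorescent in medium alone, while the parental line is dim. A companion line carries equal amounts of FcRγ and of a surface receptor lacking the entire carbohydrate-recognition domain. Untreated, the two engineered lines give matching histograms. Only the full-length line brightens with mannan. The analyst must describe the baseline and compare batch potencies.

An elevated baseline in an adaptor-boosted lectin reporter often means that the receptor is binding glycans on cells or in serum. When that is plausible, it is tested by about two days of culture in a competing sugar alongside a nonbinding control sugar.

That explanation requires a carbohydrate-binding site. In this example, removing the whole binding domain abolishes the mannan response yet leaves the baseline unchanged. Glycan recognition by dectin-2 therefore does not account for the baseline, and mannose competition is unnecessary. The conventional description, ligand-independent activity associated with overexpression, is appropriate.

Proceed with an ordinary potency analysis. Include untreated full-length cells in every run, and titrate each batch from zero to saturation beside a reference batch. Fit mean fluorescence to F = B + (T − B)Dʰ/(EC50ʰ + Dʰ), where B is the baseline, T the plateau, D the dose and h the slope coefficient. If the curves share their slope and limits, report relative potency as the reference EC50 divided by the batch EC50, with uncertainty from independent runs.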